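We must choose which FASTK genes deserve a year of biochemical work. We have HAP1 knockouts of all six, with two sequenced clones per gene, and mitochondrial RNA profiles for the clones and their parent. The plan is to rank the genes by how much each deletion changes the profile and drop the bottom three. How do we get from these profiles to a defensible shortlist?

Before ranking, measure all six members in your parent by RT-PCR and immunoblot beside expressing controls, such as 143B for FASTKD2. Each score is a difference between clone and parent, so it depends on what the parent expressed. HAP1 can lack FASTKD2, although laboratories' results differ. If yours does, FASTKD2 should score near zero whatever its importance, and every other score describes cells missing two members. Score any silent gene in an expressing line instead. Finally, reblot the family in the clones, because a deletion can lower or raise relatives, whose effects also enter the score.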